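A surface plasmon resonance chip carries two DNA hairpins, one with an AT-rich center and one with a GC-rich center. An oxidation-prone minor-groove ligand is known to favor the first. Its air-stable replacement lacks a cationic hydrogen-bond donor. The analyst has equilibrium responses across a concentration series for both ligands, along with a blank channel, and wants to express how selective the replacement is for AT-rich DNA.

Responses arise from occupancy, which depends on binding free energy. Define S = ΔG(GC) − ΔG(AT) = RT ln[Kd(GC)/Kd(AT)], so positive S means AT preference. Assuming additivity, the parent has S = s + a + p, where s is the scaffold's preference, a is the donor's attraction to AT, and p is its penalty at GC. Deletion leaves s, which can be negative. Preference can therefore reverse instead of merely fading. This argument establishes only the possibility, so fit blank-subtracted responses for both ligands on both hairpins and compare the signs of S.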